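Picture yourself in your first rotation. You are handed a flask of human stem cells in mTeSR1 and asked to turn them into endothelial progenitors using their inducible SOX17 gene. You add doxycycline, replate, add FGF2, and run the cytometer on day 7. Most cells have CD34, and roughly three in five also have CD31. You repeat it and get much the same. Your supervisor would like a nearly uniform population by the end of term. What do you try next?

Most of you will say more growth factor. But once you reach about 25 ng/mL, FGF2 has done nearly all it can. I want you to think about that flask, and what the cells were living in during the weeks before you started. Give them several passages in E8, which contains no albumin, and your three in five may become nine in ten. Is albumin the culprit? We don't know, because other ingredients change too.

So you spend about three passages in E8. That number is a practical guess. Then you switch to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline, and you induce for no less than four to five days. You still replate at lower density on day 2, and you still give 25–50 ng/mL FGF2 from there to harvest.

And keep the old flask going! This effect is known from just one embryonic line. Treat both cultures identically, count CD31/CD34 double positives on the same days, and find out whether it holds for yours.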